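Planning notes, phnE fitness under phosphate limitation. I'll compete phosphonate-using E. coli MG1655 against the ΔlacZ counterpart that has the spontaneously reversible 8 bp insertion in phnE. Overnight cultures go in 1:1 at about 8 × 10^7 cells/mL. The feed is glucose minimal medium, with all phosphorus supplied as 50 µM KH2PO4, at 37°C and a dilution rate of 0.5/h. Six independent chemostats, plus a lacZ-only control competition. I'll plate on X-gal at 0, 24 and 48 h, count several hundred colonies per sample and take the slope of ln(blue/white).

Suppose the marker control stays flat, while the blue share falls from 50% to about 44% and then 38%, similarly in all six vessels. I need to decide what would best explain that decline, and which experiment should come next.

Let's put numbers on it first. Blue is the strain with working phnE, and ln(blue/white) goes from 0 to −0.24 to −0.49. That is a steady −0.010 per hour. At this dilution rate we get about 35 doublings in 48 hours, so the disadvantage is roughly 1.4% per doubling. The flat control clears lacZ.

Could reversion have uncoupled colour from genotype? White cells that lose the insertion stay white, but we would need a sizeable fraction, say a tenth, to shift the slope by even a tenth. Slippage should leave far fewer, and with no phosphonate in the feed there is no obvious selection to enrich them. Reversion would also make the competitors more alike, shrinking the difference, so it cannot explain the decline.

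Could another mutation be responsible? New adaptive mutants would tend to give late, accelerating changes that vary between vessels, unlike this pattern. A mutation already present in one founder would repeat in all six, but that is less likely than a phnE effect if the strains are only a few steps apart.

Now we ask what phnE is doing here. Phosphate limitation induces the Pho regulon, including the phn operon. The blue strain therefore assembles a complete phosphonate transporter with no phosphonate to import, while Pst already provides high-affinity phosphate uptake in both strains. A small burden from the transporter or from downstream expression is plausible.

Our best explanation is a modest real cost of functional phnE under phosphate limitation, with the mechanism still open. Next we should rebuild both alleles in one background, swap the lacZ marker, and compete them in phosphate-limited and phosphate-replete, glucose-limited chemostats at the same dilution rate. We expect the cost to follow intact phnE and fade when phosphate represses the operon. If it disappears in the rebuilt pair under limitation, we should sequence the original strains.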